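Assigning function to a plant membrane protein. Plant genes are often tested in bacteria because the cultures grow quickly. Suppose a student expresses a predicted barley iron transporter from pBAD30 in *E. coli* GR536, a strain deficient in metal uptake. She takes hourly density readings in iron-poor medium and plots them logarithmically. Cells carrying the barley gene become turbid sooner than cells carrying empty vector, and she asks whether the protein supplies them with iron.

The difference may arise because her reference culture is dying. Intact pBAD30 promotes lysis by the ϕ80 prophage in GR536, and even an irrelevant insert can lessen the effect.

Her first task is to add plasmid-free cells and an inactive-insert control. If both grow as well as the barley construct, there is no evidence of rescue. She should measure OD600 at six-minute intervals and plot it linearly, since a brief fall below about 0.25 can vanish in hourly, logarithmic curves. A fall that persists with plentiful iron points away from starvation. To detect phage, she should spot diluted supernatants from that interval on sensitive and matched Δ*fhuA* lawns, where ϕ80 forms plaques only on the former, and count viable cells in parallel.

The remedy is to excise the host's resistance cassettes with FLP and use the inactive insert as the reference. The prophage persists, so she must confirm that this reference grows smoothly, like plasmid-free cells. Only an advantage specific to iron limitation then counts as complementation, and demonstrating transport requires an uptake assay.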